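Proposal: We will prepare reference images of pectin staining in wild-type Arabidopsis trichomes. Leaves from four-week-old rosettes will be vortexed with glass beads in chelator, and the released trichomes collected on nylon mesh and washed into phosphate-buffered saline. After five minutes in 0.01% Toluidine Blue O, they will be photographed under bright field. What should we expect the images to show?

Review: You are giving a dye very little time to enter a thick wall. Where an intact barrier slows a reagent, whatever lies behind it can seem scarce. Thick sections of fixed tissue, for instance, are poorly digested by the DNA-cutting enzyme MboI, possibly because it struggles to diffuse inside.

That requires a barrier that still obstructs entry. Gently stirred trichomes probably have one: most are pale at five minutes, as though short of pectin, and they should be given about an hour. Yours, however, will have been vortexed with beads, and trichomes released that way take up this dye promptly, probably through damaged walls.

Expect most of them to be pinkish purple. Keep the five-minute incubation at 0.01%, mount in water or buffer, and read that colour as positive for acidic polysaccharides such as pectin. I recommend proceeding as written.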